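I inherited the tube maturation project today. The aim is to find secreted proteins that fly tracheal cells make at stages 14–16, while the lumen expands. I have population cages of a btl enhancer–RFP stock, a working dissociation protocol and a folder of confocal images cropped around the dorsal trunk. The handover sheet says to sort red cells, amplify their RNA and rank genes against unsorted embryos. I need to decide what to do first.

Those cropped images tell me that trachea is red. They cannot tell me what else is, and everything red will land in my tube. Besides trachea and midline, a direct btl reporter labels endoderm, lateral ectoderm and amnioserosa. A secreted protein near the top of my ranking could therefore come from gut or epidermis, and a midline control would never flag it. I should anticipate a mere doubling of trachealess.

My first job, then, is to find a narrower enhancer, or a second colour that coincides with RFP only in trachea. Switching to btl-GAL4 would just be another unchecked assumption.

Whichever construct I choose, I will image it uncropped, at full depth and high gain, at stages 14, 15 and 16, and write down each tissue that glows. I will include the inherited stock, since what is known about btl sorting rests on a single reporter.

Next comes a small sort with loose, medium and strict gates. I will use qPCR to compare each fraction with whole embryos for trachealess, a marker for each additional glowing tissue, and mesodermal twist. A trachea-only transcript should rise by about p/f, where p is trachea's share of the fraction's RNA and f its share of the embryo's. Because trachealess is also expressed elsewhere, I won't convert its ratio into purity. The pattern will decide. Lingering twist points to carryover that stricter gating may reduce, whereas an amnioserosa marker keeping pace with trachealess sends me back for another label.

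Once I have profiles, I will group genes into half-unit log2 signal bins and tally their in situ patterns as tracheal, ubiquitous, elsewhere or absent, allowing that absent may mean missed.

Should enrichment remain weak, I will report a profile of reporter-positive cells and stain for each secreted candidate before calling it tracheal.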